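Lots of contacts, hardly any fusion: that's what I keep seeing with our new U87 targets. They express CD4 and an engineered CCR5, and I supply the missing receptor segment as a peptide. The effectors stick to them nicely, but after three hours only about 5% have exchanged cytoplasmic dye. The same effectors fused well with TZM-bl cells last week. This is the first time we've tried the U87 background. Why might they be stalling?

Most likely CD4 is making the contacts but there's too little working coreceptor to finish. Peptide rescue can be inefficient and needs plenty of receptor, while TZM-bl cells have abundant intact CCR5. Compare surface CD4 and CCR5 by flow, using the loop antibody 2D7, and sort brighter cells if either is low.

Next, the peptide may be limiting or desulfated. Titrate a fresh aliquot from 25 to 200 µM, present throughout. Fusion could also just be slow, so add a six-hour reading. At 37°C, though, Env may inactivate before N-terminally truncated CCR5 engages. Try two hours at about 27°C, then two at 37°C, with peptide from the start because that slow engagement seems to need it.

Run U87 with CD4 and wild-type CCR5 alongside, plus TZM-bl to recheck the effectors. If wild-type U87 fuse, work on the rescue. If only TZM-bl fuse, try another background, such as HeLa-CD4. Include no-peptide and gp41 inhibitor wells to see whether that 5% is real.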